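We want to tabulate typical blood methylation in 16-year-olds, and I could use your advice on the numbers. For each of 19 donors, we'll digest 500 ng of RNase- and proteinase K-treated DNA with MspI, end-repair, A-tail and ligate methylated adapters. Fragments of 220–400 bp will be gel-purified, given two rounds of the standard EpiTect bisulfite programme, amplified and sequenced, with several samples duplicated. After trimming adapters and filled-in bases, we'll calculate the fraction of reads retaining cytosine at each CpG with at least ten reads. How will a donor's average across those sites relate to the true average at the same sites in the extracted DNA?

Any unmethylated cytosine that survives bisulfite will be scored as methylated, so the question is how many survive. Conversion fails mainly where DNA stays double-stranded or protein-bound. Your fragments are short, protease-treated and modest in quantity, and they get two full rounds, so I'd expect conversion of roughly 99.5% or better.

If a donor's true average were 40%, a 0.5% failure rate acting on the unmethylated 60% would add just 0.3 percentage points. Adding three points would require about 5% failure, which is implausible for this protocol working normally. Occasional conversion of methylated cytosines pushes slightly the other way. You can report the conversion rate from non-CpG cytosines in your existing reads, since these are almost entirely unmethylated in blood.

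Trimming removes the artificial calls from end repair, and although ten reads give a noisy estimate at one CpG, that noise averages out over so many sites.

Each donor's measured average should closely match the true average at those sites, within roughly one or two percentage points, and you can tabulate it as measured.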